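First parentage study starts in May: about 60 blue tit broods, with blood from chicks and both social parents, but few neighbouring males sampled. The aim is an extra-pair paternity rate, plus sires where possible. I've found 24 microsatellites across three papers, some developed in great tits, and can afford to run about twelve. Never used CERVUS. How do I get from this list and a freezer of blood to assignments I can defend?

Start with a pilot to choose your twelve loci, then test the social fathers before searching for other sires.

- Screen the candidates on about 24 unrelated adults, using M13-tailed primers to save money. Keep clean, unlinked, autosomal loci with heterozygosity above about 0.7 and null frequencies below 0.05. Since CERVUS treats loci as independent evidence, BLAST the primers or flanking sequences against a tit genome and keep only one of any overlapping or adjacent pair. Great tit markers are fine if they pass.
- Build two or three multiplexes with 10 to 20 ng of DNA per reaction. Include a reference bird and blank on every plate, and repeat 10% blind to estimate error.
- In CERVUS, run allele frequencies on adults, then the paternity simulation, then assignment with mothers known. Aim for combined second-parent non-exclusion below 0.001. Simulate 10,000 or more offspring with 1% error and a realistic proportion of fathers sampled, varying that to test sensitivity.
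- Check mother-chick mismatches first to expose bad loci or swapped tubes. Call chicks extra-pair when the social male mismatches at two or more loci and the likelihood agrees, and retype borderline cases.
- Name sires only at 95% trio confidence with at most one mismatch, offering every sampled male as a candidate.

Report rates per chick and per brood with confidence intervals. Missing neighbours mainly limit naming sires, so catch any you can in May. COLONY can group the remaining chicks by unsampled father.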